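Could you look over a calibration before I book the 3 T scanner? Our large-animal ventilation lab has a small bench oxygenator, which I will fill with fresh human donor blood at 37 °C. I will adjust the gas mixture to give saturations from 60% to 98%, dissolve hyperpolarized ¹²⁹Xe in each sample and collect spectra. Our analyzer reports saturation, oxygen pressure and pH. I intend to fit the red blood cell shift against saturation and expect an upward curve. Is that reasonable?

Yes, it is. A rising saturation curve becomes misleading when it is carried over to pigs, whose red cell resonance moves downward with oxygenation and seems to continue downward after arterial hemoglobin is full. That work needs its own calibration against oxygen pressure. Your oxygenator contains human blood, so the established human relationship applies, and your samples span a useful range of saturation.

Let the blood equilibrate at each gas setting, keeping temperature, pH and hematocrit steady. Vary the order of the settings, and mix gently so that the cells do not settle. Measure saturation by co-oximetry as close to each acquisition as you can, without exposing the sample to air. Fit the red cell and plasma peaks, using the same frequency reference throughout.

Then plot red cell shift against saturation and fit a smooth increasing curve, allowing it to steeper toward the top. Expect a change of a few ppm. Finish by repeating your first setting to check that the blood has not changed during the session.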